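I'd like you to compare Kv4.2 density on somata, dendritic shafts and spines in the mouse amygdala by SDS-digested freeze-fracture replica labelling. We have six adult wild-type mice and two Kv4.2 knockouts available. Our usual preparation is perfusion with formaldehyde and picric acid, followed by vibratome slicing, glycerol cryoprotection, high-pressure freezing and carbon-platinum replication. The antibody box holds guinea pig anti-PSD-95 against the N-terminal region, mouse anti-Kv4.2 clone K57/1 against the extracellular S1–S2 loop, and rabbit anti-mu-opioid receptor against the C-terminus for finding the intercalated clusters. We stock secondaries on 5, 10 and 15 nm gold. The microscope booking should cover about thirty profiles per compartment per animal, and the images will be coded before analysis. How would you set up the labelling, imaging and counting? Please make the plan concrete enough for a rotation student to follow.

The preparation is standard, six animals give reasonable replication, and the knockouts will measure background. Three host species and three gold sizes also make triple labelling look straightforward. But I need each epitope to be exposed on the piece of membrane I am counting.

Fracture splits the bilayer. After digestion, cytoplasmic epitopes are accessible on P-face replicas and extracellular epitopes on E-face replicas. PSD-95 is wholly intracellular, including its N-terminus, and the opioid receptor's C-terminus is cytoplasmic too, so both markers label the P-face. The same rule would put K57/1 on the E-face, but how would I notice if it were an exception? I would have to look at both faces, which every replica already contains. This clone does appear to be an exception, something observed by experiment and impossible to reason out beforehand. In fixed rodent amygdala it gives specific P-face labelling, although the evidence is slim and nobody has established why.

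I will have the student digest and block replicas from one wild type and one knockout, then label K57/1 with 5 nm gold, PSD-95 with 10 nm and the opioid receptor with 15 nm. They should inspect both faces and adopt the one with clear labelling absent from the knockout, probably the P-face.

For the main series, they will locate intercalated clusters and systematically photograph thirty profiles per compartment per animal, recognising somata by size, shafts by shape and spines by necks. Densities from coded images, minus knockout background on that face, will be compared within the six mice.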